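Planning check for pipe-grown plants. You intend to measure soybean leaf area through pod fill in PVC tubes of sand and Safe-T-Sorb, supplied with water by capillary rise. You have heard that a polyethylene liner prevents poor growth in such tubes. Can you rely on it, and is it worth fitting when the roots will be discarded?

Unlined tubes give stunted, shallow-rooted soybeans under these conditions, while lined ones give healthy plants that set seed. The liner is dependable for that purpose here, though healthy plants may still be somewhat limited by their container, and other crops or pipe could respond differently.

Insert the polyethylene before filling, keeping its base open for wicking. Omit it only if about five bare tubes clearly do as well as five lined ones, randomized and equally fertilized with ample water, in mature shoot mass, rooting depth and leaf health. Until then, line every tube.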